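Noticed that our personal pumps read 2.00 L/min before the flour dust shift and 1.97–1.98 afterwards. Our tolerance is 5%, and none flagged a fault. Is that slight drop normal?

Yes, that's normal. A drop from 2.00 to 1.97 or 1.98 L/min is only 1 to 1.5%, well inside your 5% tolerance and about the size of the uncertainty of many field calibrators. Small shifts like this come from the pump warming up, temperature changes over the day and the extra resistance as dust builds up on the filter.

The samples are valid as far as flow goes. Record both readings and, unless your procedure says otherwise, multiply their mean by the run time to get the volume. For eight hours, that's about 953 to 955 L rather than 960 L, which makes no practical difference to the flour dust result.

Carry on as you are, letting the pumps run for about five minutes before setting them and taking the final reading with the sampler still attached. I'd only look into a pump if its drop grew from shift to shift or began approaching 5%.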